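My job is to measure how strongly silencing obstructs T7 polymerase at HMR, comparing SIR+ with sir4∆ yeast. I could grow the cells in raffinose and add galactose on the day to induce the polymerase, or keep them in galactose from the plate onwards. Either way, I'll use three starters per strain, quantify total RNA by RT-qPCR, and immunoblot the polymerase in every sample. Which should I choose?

The usual objection to a sugar shift is that the strains might induce unequally, but my blots would reveal that.

What concerns me more is that the second option sets things going days before I observe anything. Cells don't hold an early result for my convenience, and it may be largely gone when I arrive. I remember that Anaplasma infections get undercounted the next day because the compartments being counted have begun discharging their bacteria.

My perishable quantity is the protection of the silenced promoter. With permanent galactose I'd underestimate it, and describe the chromatin as fairly open. At HMR, repression stands near 200-fold after two hours of induction and near 2.5-fold after continuous growth. Escape probably builds up over generations, although that's unproven.

I'll take the first option, using galactose-free plates and 2% raffinose starters. After growing diluted cultures from OD600 0.15 to 0.7, I'll remove a baseline sample, add 2% galactose, and snap-freeze pellets at 0.5, 1, 2, 4 and 8 hours. If sir4∆ is strong and SIR+ still near baseline at two hours, I'll report that ratio, labelled with its induction time.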